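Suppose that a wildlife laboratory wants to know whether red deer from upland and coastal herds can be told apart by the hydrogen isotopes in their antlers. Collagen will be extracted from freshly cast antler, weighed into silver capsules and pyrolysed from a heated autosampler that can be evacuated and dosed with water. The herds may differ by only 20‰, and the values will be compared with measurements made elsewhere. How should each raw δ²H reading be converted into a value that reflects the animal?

Some collagen hydrogen swaps with ambient water, and its contribution must be removed. The customary allowance is 17–25%, yet gelatinised archaeological bone collagen shows only about 6% after two hours of online, evacuated equilibration at 60°C. Results differ between laboratories, and that figure is unproven for modern antler, so begin by measuring the fraction on your own instrument.

Equilibrate two aliquots of every sample under those conditions, using waters about 1000‰ apart. Remove the vapour and analyse without air exposure. With α as your stated fractionation factor between exchangeable hydrogen and water, calculate:

f = (δheavy aliquot − δlight aliquot) / [α(δheavy water − δlight water)]

δexchangeable = α(δwater + 1000) − 1000

δnon-exchangeable = (δtotal − f × δexchangeable) / (1 − f)

To see what is at stake, imagine a reading of −80‰ after exposure to −200‰ water. Ignoring fractionation, a 6% fraction gives −72‰, whereas 20% gives −50‰. That discrepancy rivals the difference between the herds.

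Repeat a few antlers with longer equilibration. If f rises, first try extending the treatment until it stabilises. Then correct each antler with its own measured fraction.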